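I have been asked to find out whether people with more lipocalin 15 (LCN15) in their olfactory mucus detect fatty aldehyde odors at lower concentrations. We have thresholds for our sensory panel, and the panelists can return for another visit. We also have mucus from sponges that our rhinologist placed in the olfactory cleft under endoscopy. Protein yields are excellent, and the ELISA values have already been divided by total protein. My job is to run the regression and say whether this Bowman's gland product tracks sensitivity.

I should resample by head-down lavage before fitting anything. Despite good placement and yield, sponges probably collect mostly respiratory mucus, which could obscure a real association. Lavage should give roughly tenfold more LCN15 per unit protein.

Each panelist will kneel, forehead on the floor, receive 1 mL of 37°C saline in one nostril, wait one minute, and stand to drain it into a tube. I will regress threshold on LCN15 divided by total protein, accounting for age. Evidence for lavage is limited, so I will first confirm that its ratios far exceed those of respiratory mucus.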